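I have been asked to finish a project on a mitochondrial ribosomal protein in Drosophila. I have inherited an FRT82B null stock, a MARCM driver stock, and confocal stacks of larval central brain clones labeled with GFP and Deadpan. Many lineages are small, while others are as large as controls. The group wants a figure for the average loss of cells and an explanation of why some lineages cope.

Leftover protein is a tempting answer, but nothing in these stacks tells me that the large lineages are mutant. Central brain neuroblasts can stop expressing intact tub-GAL80, and their daughters inherit the state. That would give me green heterozygous lineages, which I could not recognize by shape or brightness.

My priority is therefore a new cross with a genotype channel. An antibody against the protein could serve, but I prefer a GAL4-independent marker distal to the FRT on the GAL80 arm. True clones lose it even when old protein lingers, so it separates my two explanations.

I will keep GAL4 to one copy, since two raise background. A second GAL80 might help, but both copies would have to sit distal to the FRT on the same arm, and I would still need to verify clones.

Next I need neuroblast clone counts per lobe from unshocked siblings, with every empty lobe entered as zero. Leaky FLP can make real recombinants in those animals, so I will add heat-shocked larvae without FLP. The GAL80 insertion, age, food, temperature, and genetic background must all match. Clean wing discs would prove nothing, because the problem is rare there anyway.

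I will have a labmate call genotypes from coded crops of each neuroblast, so that lineage size is hidden. Then I will analyze all verified mutants, however large, and report the number that failed.

The old stacks allow only an estimate. With b background clones and m induced clones per lobe, f ≈ b/m, and the mutant mean is roughly (observed mean − f × control mean)/(1 − f). This assumes that heterozygotes are normal and induction does not alter background. I will bootstrap over brains and show it beside the raw mean as a sensitivity analysis.

If the share of full-sized lineages is near f, there may be no coping to explain.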